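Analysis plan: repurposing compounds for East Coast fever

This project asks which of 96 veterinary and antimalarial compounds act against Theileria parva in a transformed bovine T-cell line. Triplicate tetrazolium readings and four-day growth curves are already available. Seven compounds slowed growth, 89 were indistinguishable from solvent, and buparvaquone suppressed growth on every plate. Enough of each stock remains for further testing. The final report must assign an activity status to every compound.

The conventional analysis would call the seven growth inhibitors active and the remainder inactive, but either call could be wrong. Growth can fall through direct toxicity, and it can continue normally for days despite a parasite reduction comparable to that from buparvaquone. Agreement between tetrazolium readings and growth curves offers no protection, since both describe the host. Activity will therefore be assigned from parasite counts for all 96 compounds.

**Interim status.** The 89 will be recorded as leaving host growth unchanged, with antiparasitic activity not determined.

**Exposure.** Cells will receive 10 µM compound for 48 hours. Each plate will include solvent wells and buparvaquone at 50 ng/mL.

**Measurement.** We will stain with DAPI, an H3K18me1 antibody for parasite nuclei, and a schizont surface antibody. In three independent experiments, we will count host cells and score parasite nuclei in at least 50 cells per condition. Infection prevalence will not be an endpoint, because it overlooks schizonts that become smaller but persist.

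**Primary endpoint.** Parasite reduction will equal 1 − (mean nuclei per treated cell / mean nuclei per solvent cell). A hit must exceed the solvent mean by three standard deviations of the solvent replicates on this scale. Host inhibition will play no part in that decision.

**Classification.** Reduction will be plotted against relative host count. Hits with normal counts will be designated host-sparing, while hits with reduced counts will undergo toxicity testing in uninfected bovine lymphocytes. Compounds below the cutoff will be reported as showing no detected activity at this dose and duration.

**Confirmation.** Hits will be repeated at lower concentrations and in a second infected line. DAPI and surface staining must support loss of the parasite itself. Soft-agar assays will follow, because colony formation can fail while ordinary proliferation persists.

**Limits.** Host-sparing activity is known from a single chemical series in culture, so we assume no particular frequency. We will make no claims about cure, efficacy in cattle, or whether a target belongs to parasite or host.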